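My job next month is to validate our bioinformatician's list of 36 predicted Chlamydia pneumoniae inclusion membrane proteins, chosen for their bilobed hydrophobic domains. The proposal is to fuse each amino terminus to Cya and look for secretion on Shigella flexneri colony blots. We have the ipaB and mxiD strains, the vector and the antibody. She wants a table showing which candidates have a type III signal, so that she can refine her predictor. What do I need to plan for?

The negative rows need the most work. Most Inc fusions with no halo are secreted in liquid, and on a list like this I should expect colonies alone to lose over a third of the positives. She would be tuning her predictor against good predictions. I'll budget for broth cultures from the start.

I'll clone about 30 upstream nucleotides plus the first 20 to 40 codons ahead of cya, and put each plasmid into ipaB, which secretes constitutively, and mxiD, which cannot secrete. After overnight growth against PVDF, I'll probe for Cya. Anything with a halo in ipaB alone is finished and positive.

Everything without a halo goes into liquid, in both strains. I'll spin down exponential cultures, concentrate each supernatant 25-fold relative to its pellet, and blot both for Cya. That means ordering two more antibodies, as every construct needs reprobing. cAMP receptor protein has to remain in the pellet to rule out lysis, and IpaD has to appear in the ipaB supernatant to show that the apparatus works.

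There is no established cutoff, so I'll read each supernatant band against how much fusion was made. Faint bands might be nonspecific export that those controls would miss, though this hasn't been demonstrated. I'll rerun them beside a known substrate and a cytosolic fusion expressed at a similar level. Release only in ipaB and clearly above the cytosolic fusion counts as positive. Anything less is negative, unless the known substrate fails too, which means a repeat. If I can't set up that comparison, I'll judge the band against its own pellet.

Her table will describe recognition by Shigella and allow three entries. "Unresolved, repeating" covers failed expression, failed controls or release by mxiD. "No signal detected" covers an empty supernatant, a match to the cytosolic control, or a trace despite very high expression. "Signal" covers an ipaB-only halo or a clear share released only by ipaB. I'll send it once every halo-negative candidate has its liquid result.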